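Someone measuring pollutants would expect one compound to give one chromatographic peak. However, the brominated compound 6'-OH-BDE 100 partly becomes a second form, probably a rearranged one, and accelerated solvent extraction encourages the change. Counting only the familiar peak understates recovery.

Someone sequencing RNA ends would expect every tag to come from RNA. However, a primer with an unprotected end yields spurious tags, possibly by being copied itself. In each case, processing adds a species to the sample.

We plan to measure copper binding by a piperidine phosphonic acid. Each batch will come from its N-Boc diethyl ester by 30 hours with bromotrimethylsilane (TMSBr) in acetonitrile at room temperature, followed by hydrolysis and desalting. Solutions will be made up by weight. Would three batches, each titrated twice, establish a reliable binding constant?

Every replicate passes through one reactive treatment, so anything that it creates may recur in all of them. The pattern matches, although the mechanisms differ.

| Case | Step | Susceptible part | Extra form |
|---|---|---|---|
| Pollutant | Extraction | Analyte | Earlier peak |
| RNA | Copying | Primer end, possibly | False tag |
| Ligand | Deprotection | Freed amine | N-ethyl amine |

All three batches could contain too little of the intended ligand and agree on a constant that describes a mixture.

Fix the synthesis before replicating it. Ester cleavage liberates ethyl bromide, which can alkylate the amine at room temperature whether or not base is added. Run the deprotection with both 3-mercaptopropyl silica and triethylamine present, initially trying three to four equivalents of thiol, six of base and five of TMSBr. Desalt each batch, and titrate it only after checking for the byproduct, which is 28 mass units heavier and has methylene protons near 3.2 ppm. If it persists, raise the thiol and shorten the reaction.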